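Some malaria-infected red cells gather healthy cells around them in rosettes. Researchers seeking the adhesive protein may keep only variants exclusive to rosetting parasites. Yet the true adhesive can be weakly expressed in other parasites too, while the exclusive variant is a bystander, possibly displayed beside it. Only functional tests tell them apart.

The wider problem is that an all-or-nothing entry requirement dismisses real but untidy candidates without a hearing. Genome research offers another example.

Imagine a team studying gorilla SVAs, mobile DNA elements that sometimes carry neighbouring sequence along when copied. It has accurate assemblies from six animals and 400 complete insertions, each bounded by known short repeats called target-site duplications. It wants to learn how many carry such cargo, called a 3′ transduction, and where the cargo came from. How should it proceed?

Demanding that cargo match just one place in the genome would repeat the demand for an exclusive protein, and a 30-base minimum would add another barrier. Both would probably make gorilla elements look less prone to carrying DNA than they are.

In humans, genuine cargo can be only nine bases, often the parent element's own target-site duplication, and longer cargo can match several places because sibling copies carry it. Gorillas need checking for both. The team should keep short extras and compare them with the bases immediately after each plausible parent's tail. True parents should match more often than unrelated elements do. For longer cargo with several addresses, it should set aside those followed by a poly(A) tail or enclosed with an SVA between one pair of repeats, and seek the origin among the rest.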